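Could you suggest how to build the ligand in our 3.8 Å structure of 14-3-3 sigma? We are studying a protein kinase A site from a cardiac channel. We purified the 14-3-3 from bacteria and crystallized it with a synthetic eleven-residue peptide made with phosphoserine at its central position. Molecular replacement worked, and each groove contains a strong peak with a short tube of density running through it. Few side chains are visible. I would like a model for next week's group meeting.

Superpose a known 14-3-3 complex and build your peptide in the usual direction, with its phosphoserine in the conserved pocket. Copying a complex can mislead when a peptide is fused to 14-3-3 and a co-expressed kinase phosphorylates a linker serine, which may then bind backwards. Your peptide was synthesized with one defined phosphate and has no linker, so there is no competing site to trace. Refine with restraints suited to 3.8 Å, check each groove against an omit map, and trim the residues and side chains that lack density.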